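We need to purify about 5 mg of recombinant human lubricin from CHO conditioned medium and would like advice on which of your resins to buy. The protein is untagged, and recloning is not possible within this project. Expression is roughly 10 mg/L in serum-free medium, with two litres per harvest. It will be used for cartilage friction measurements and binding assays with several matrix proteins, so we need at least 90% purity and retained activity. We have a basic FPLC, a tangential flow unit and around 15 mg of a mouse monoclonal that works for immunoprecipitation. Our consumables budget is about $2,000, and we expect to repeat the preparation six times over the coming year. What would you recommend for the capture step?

I'd capture on a strong anion exchanger, such as Q Sepharose Fast Flow or Capto Q. I don't sell resins, but 25 mL from any major supplier should fit your budget and last all six preparations. Lubricin's sialylated mucin domain binds well, and with 20 mg per harvest you only need 25% recovery.

Concentrate five- to tenfold on a 100 kDa membrane, treat with nuclease because DNA competes for the resin, and diafilter into 20 mM Tris, 50 mM NaCl, pH 7.5. Load a 20 mL column at 2 to 3 mL/min and elute with a gradient to 1 M NaCl over 15 column volumes. Pilot this on a 1 mL column first.

Expect to need polishing to reach 90%. I'd use heparin Sepharose, loaded at low salt, followed by Sephacryl S-400 if necessary.

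Keep the monoclonal for tracking fractions. A column made from 15 mg would probably need several cycles per harvest, and harsh elution could compromise activity. It is a reasonable fallback if purity stalls and a small trial shows that gentle elution works. Low recovery despite excess antibody could mean it is selecting glycoforms, which might alter binding even far from its epitope. That is uncertain for lubricin, so check matrix binding and friction against your ion-exchange material before switching.

Use low-binding tubes and avoid detergents, which distort friction measurements. Lubricin stains poorly with Coomassie, so assess purity by size exclusion as well, and save aliquots of the first batch as your activity reference.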